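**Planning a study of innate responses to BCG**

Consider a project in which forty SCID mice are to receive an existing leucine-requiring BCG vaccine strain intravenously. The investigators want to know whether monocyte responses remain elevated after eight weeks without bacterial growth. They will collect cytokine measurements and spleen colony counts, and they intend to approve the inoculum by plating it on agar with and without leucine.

Try the intended dose and route in about four SCID mice and four matched wild-type mice before enrolling the rest. Plating detects revertants and contaminants, but it cannot show what an auxotroph will do in an immunodeficient animal. The precedent comes from Toxoplasma, whose uracil auxotroph OMP stays uracil-dependent yet multiplies in C57BL/6 Rag1−/− mice, killing them two to three weeks after 10^6 tachyzoites are given intraperitoneally.

Set humane endpoints and observe well beyond day 21. Because BCG grows slowly, cover all eight weeks. Count organ bacteria in any animal that sickens. This project also depends on the absence of growth, so add groups for baseline and later colony counts. Wash the recovered bacteria and plate them with and without leucine.

If they grow without leucine, obtain a fresh stock. If they still require it but the mice become ill or counts climb, choose another dose or strain and run a new pilot. If the animals remain healthy and counts hold steady or fall, enroll the forty.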